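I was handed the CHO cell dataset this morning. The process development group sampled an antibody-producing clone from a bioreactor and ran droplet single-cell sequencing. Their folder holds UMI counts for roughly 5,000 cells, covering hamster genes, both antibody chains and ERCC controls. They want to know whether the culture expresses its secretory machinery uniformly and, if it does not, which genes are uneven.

A rushed answer could call this clone uniform when it is not. Antibody chains and chaperones are abundant, and that is where an inflated noise curve hides most. If I fit variance = μ + φμ², with μ the mean count, a spurious φ of 0.1 doubles my baseline at ten UMIs.

Where would I get φ anyway? The ERCCs can be much noisier than endogenous RNA. Raw counts carry differences in droplet depth. The cells' own genes carry the heterogeneity I am supposed to find. Since endogenous technical noise is close to Poisson once depth is handled, I should calculate it.

First I will remove the ERCC rows, and only then add up N_i for each of my n cells. For every gene, I will turn counts k_i into fractions X_i = k_i/N_i, taking no logs. Next come the pooled mean, M = Σk_i/ΣN_i, and the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1). My baseline is V = M, and my score is V/M.

For a cutoff, I will generate many datasets from Poisson(N_i × M), rescore them, and compare my observed ratios with theirs at a 5% false discovery rate. Plenty of genes may pass, so I will report the ratios too. A residual φ around 0.01 is plausible, which means abundant hits should also beat 1 + 0.01μ. For a chain averaging 100 UMIs, that is a ratio of two.

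The control evidence is limited and other groups' findings are mixed, so I need to plot V against M on log axes. Rare transcripts should sit near the identity line. An excess that grows with expression is expected in cells, and neither that nor high ERCC points would justify refitting. I will also request a droplet run of purified CHO RNA, which should track the line almost throughout. It cannot reveal uneven lysis, so my report will describe the hits as candidates for biological variation.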